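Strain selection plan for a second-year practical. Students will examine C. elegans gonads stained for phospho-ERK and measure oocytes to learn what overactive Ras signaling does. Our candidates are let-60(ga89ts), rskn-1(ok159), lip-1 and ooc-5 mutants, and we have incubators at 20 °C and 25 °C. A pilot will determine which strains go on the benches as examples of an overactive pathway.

Neither bright staining nor small oocytes alone will qualify a strain. The rskn-1 mutant has additional loop signal but normal oocytes. It actually suppresses the small oocytes of let-60(ga89ts) at 25 °C and makes mpk-1(ga111ts) oocytes larger at 20 °C, so students would predict both crosses backwards. The ooc-5 mutant has small oocytes with ordinary staining. Results for lip-1 point in opposite directions in different labs, which makes it unsuitable for an answer key.

In the pilot, we will stain marker-labeled genotypes together with wild type and record early pachytene, midpachytene, loop and proximal oocyte signal individually. Any proposed substitute for activated Ras must also be crossed into let-60(ga89ts) and mpk-1(ga111ts). We will compare its doubles with the singles at both temperatures, since each rskn-1 interaction appears at just one. For oocyte size, those comparisons will overrule the images.

The class will receive wild type and let-60(ga89ts), moved to 25 °C as mid-L4s 24 hours beforehand. We will reserve rskn-1 and its doubles for a closing exercise in testing predictions.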